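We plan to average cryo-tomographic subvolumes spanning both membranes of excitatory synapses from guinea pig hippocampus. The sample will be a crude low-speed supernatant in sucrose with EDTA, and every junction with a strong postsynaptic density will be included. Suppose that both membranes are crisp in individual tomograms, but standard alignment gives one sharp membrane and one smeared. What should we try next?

Poor tilt-series alignment is the obvious suspect, but it would blur the individual tomograms too. Consider instead the assumption that all junctions surviving a rough separation share one geometry. Two surfaces can hold together at more than one distance, and when such objects are aligned on one surface, the other spreads out.

A crude supernatant contains terminals attached to sealed postsynaptic compartments as well as terminals attached to open patches. If their spacings differ, the smear could be misread as natural flexibility. Keeping only the thinnest, clearest examples might then give a sharp average of an abnormally wide cleft.

That is only a suspicion in guinea pig, drawn from sparse rat data. There, open-patch clefts can be about 30% wider than intact ones, roughly 40 versus 31 nm, despite a convincing density, whereas sealed terminals remain near 32 nm. Return to the full volumes and sort the postsynaptic membranes into sealed, open and uncertain. Compare widths within each preparation, then average the sealed and open sets independently. If mixing contributes to the smear, the second membrane should sharpen somewhat and lie farther away in the open set. Take native distances from the sealed average, after checking its spacing against intact synapses.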